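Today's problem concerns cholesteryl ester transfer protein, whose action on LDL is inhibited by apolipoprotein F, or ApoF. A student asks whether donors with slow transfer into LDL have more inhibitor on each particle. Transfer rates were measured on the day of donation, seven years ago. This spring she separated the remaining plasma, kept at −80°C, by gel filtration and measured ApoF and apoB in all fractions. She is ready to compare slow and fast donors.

Notice the seven years between her two measurements. Transfer was measured while ApoF was still on LDL, but the columns were run after most of it would have dissociated. If she uses only the LDL fractions, both groups will sit near zero, and she may wrongly decide that the inhibitor is unrelated to transfer.

Fortunately, the released protein is already in her data, as a peak at about 96 kDa. The other pool, an HDL-associated complex of 470 kDa, appears to hold steady in storage, so she can assign the new peak to LDL.

She should split each profile at the valleys, sum concentration times volume within each peak, and **add the LDL and 96 kDa amounts**, omitting the 470 kDa pool. Dividing those moles of ApoF by the moles of apoB across the entire LDL peak gives the value to compare between groups stored equally long.

This reconstruction has had little validation, so she should not trust it donor by donor. A fresh sample, which should show only two peaks, makes a useful check.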